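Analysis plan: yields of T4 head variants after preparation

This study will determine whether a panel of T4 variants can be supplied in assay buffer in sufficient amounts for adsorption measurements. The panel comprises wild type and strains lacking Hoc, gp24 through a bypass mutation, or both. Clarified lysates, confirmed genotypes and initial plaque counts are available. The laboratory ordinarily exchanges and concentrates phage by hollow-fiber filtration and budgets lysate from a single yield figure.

Yield will be estimated for each strain and process. A common figure could overstate the supply of the double mutant, because combined loss of gp24 and Hoc can reduce survival during filtration even though Hoc loss alone usually matters little.

The double mutant will therefore be prepared by low-pressure size exclusion on Sepharose 4B in assay buffer. Its void-volume pool will be compared with the required titer and volume.

Filtration of any strain will require repeated small pilots beside wild type at the intended pressure, flow and pump passes. Input, post-exchange, concentrate and permeate samples will be titered in replicate on the same day. The primary outcome will be infectious recovery, defined as (output PFU/mL × output mL)/(input PFU/mL × input mL).

Permeate counts will measure leakage, rinses will measure holdup, and time-matched unpumped aliquots will measure buffer and temperature effects. Residual mutant-specific loss will be reported as suggestive of mechanical damage, since the mechanism remains unproven. Scale-up will proceed only where pilots consistently meet assay needs.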